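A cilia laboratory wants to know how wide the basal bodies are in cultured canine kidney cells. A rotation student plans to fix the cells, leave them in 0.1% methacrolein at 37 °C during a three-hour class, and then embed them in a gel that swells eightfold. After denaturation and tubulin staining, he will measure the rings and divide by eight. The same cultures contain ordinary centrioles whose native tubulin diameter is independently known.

**1. Anchoring for hours and dividing by the gel factor is customary, but here it would make the basal bodies seem too narrow. Why?**

Basal bodies are centrioles, and prolonged methacrolein treatment keeps these dense structures from swelling fully. They may enlarge only about fivefold, so division by eight would return around 60% of their true width. Measuring the gel cannot reveal this.

**2. What should the student change?**

He should stay at the bench and stop the treatment after 7–10 minutes, then give two or three 5-minute PBS washes before gelation. Even 20 minutes costs roughly a seventh of the diameter, and stopping after only a few minutes also reduces it.

**3. How can he tell whether it worked?**

The timing has little supporting evidence across cell types, so he should measure about 20 ordinary centrioles end-on at a consistent level. Their mean diameter divided by the known native diameter should match the gel factor. Otherwise, he should compare 3, 7, 10, and 20 minutes, then tune denaturation until the factors agree.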